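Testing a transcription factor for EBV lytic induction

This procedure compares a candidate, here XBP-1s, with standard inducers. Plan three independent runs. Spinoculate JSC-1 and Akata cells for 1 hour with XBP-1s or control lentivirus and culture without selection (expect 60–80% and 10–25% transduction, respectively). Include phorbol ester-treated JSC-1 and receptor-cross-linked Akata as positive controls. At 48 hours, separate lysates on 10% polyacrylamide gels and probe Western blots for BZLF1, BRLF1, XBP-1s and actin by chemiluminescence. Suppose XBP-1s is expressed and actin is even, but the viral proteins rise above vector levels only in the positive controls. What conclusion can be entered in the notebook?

From the cell's side, the hour of spinning is a brief stress shared with the vector control. Reverse transcription, integration and expression then take roughly 12 to 24 hours, leaving about a day of exposure to XBP-1s. BZLF1 and BRLF1 normally appear within hours of an effective stimulus, so a direct response has time to develop and should still be visible at harvest.

A weak response could fall below the blot's sensitivity. In JSC-1, however, most cells receive the factor, so the lysate dilutes their response less than twofold, and the positive control shows that induction is detectable. Substantial activation is unlikely to be hidden. In Akata, only 10–25% receive it, so the four- to tenfold dilution could conceal a modest response.

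You can enter: “XBP-1s was expressed but did not detectably increase BZLF1 or BRLF1 protein over vector at 48 hours in JSC-1 or Akata, whereas the standard inducers did. Under these conditions, XBP-1s alone is not an effective inducer of the EBV lytic cycle. The evidence is stronger in JSC-1 because Akata transduction was low.” That conclusion stands without excluding activation in rare cells or cooperation with another signal.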